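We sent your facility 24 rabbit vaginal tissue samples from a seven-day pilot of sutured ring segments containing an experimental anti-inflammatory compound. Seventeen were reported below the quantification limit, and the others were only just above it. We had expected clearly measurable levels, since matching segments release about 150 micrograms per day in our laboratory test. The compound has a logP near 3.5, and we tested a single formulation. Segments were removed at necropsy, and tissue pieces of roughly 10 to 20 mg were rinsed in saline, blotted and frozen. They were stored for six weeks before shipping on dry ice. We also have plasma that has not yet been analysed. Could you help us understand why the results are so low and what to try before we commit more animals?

Most likely, the segments released much less in the rabbits, where a poorly soluble compound may saturate the scant fluid. Small samples also raise the quantification limit per gram, and rinsing, storage or extraction may have lost drug.

First, assay the retrieved segments, if kept, against unused ones and analyse the plasma. Your laboratory rate predicts about 1 mg lost, which a large load could mask. Little loss and negligible plasma levels favour poor release, calling for a solubilising formulation or more surface area. Substantial loss or clear plasma exposure suggests rapid tissue clearance or analytical losses.

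Meanwhile, we should check recovery and stability in spiked blank tissue. Before using more animals, compare formulations and loadings in small volumes of simulated vaginal fluid. If loadings give overlapping curves, extra drug may not raise delivery. A vial can saturate when the vagina does not, so confirm from residual drug at two loadings in the next pilot. Then collect 50 to 100 mg beside the segment, blot without rinsing and snap freeze.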